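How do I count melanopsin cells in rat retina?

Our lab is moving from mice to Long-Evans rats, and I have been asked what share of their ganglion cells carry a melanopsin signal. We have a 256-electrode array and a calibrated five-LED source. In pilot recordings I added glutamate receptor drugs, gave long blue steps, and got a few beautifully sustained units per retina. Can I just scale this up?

You would probably undercount. In mice, expect blockade to miss roughly two thirds of candidates, probably because weak melanopsin currents need synaptic drive to affect spiking. Add a second classifier before the drugs.

Using rat pigment sensitivities, build melanopsin-high and melanopsin-low spectra that excite each cone opsin equally. Even the low one must transiently saturate rods. Dark-adapt for 90 minutes, then interleave ten 10 s steps of each, with 80 s dark gaps. Pass units that fire more for the high spectrum in the last 5 s or the 10 s afterward (t-test, p < 0.0025), without an equivalent increase in the first 0.5 s. Widespread onset differences suggest poor matching or insufficient light.

Then run your blockade test and **accept units passing either**. The groups can barely overlap, so demanding both would discard most candidates.

Results vary between labs, and transfer to rats needs checking. Their green cone opsin lies spectrally close to melanopsin, so calculate your achievable contrast first. Call positives putative, and estimate false ones in melanopsin-deficient tissue if available.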